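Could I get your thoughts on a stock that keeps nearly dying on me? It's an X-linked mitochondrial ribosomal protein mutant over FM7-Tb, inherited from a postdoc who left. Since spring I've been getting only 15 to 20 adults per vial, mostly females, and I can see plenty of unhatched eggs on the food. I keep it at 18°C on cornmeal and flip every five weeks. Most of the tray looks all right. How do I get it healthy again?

Move it to 25°C and flip every two weeks. Five weeks at 18°C leaves a weak stock breeding from a few ageing adults on stale food. The female excess is expected if mutant males die, and the unhatched eggs are probably unfertilised, since FM7 males can be poor maters.

Pool about ten young kidney-eyed females with five or more young Bar males on fresh, lightly yeasted food. Transfer them every three or four days, keeping every vial. Check the old vials for mites too.

If eggs still haven't hatched after two days, cross carrier virgins to males from a healthy FM7-Tb stock and keep the kidney-eyed daughters, which refreshes the background. Do this straight away if males are scarce. If they stay scarce and your balancer is FM7-A, switch to FM7c: FM7-A's X tip sits on an unmarked fourth chromosome, and balancer sons that don't inherit it die. Once the stock recovers, keep two staggered copies at room temperature.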